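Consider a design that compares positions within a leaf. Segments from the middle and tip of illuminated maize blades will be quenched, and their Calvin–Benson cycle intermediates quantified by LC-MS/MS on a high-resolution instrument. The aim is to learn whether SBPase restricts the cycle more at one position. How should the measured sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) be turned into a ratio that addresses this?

Begin with what a peak represents. Calibration converts its area to a total amount, T, without showing how much takes part in photosynthesis. In maize leaves, much of the SBP signal can stay unlabelled in ¹³CO₂ while its precursors and product label heavily. Such a signal cannot all be a rapidly cycling intermediate. The reason is unknown, and the derivation does not need one.

1. Write T = A + U, where A is the active amount and U is the remainder. The active fraction is f = A/T.
2. Assume that A turns over completely in ¹³CO₂ while U stays unlabelled.
3. Once labelling plateaus, the fully unlabelled fraction is then m₀ ≈ U/T, so f ≈ 1 − m₀.
4. Treat S7P likewise. The active ratio is (SBP × f_SBP)/(S7P × f_S7P).
5. The raw ratio is therefore too high by f_S7P/f_SBP. If half the SBP and all the S7P were active, it would be double the active ratio. Normalisation leaves this factor intact, and it cancels between positions only if it is equal at both.

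Each position thus needs its own measurement. Enclose about three leaves per position at growth light and temperature in humidified 79% N₂, 21% O₂ and 420 ppm CO₂. Change to ¹³CO₂ after 1 minute, and freeze-clamp under illumination at 30 and 60 minutes. Read SBP, S7P and ribulose 1,5-bisphosphate isotopologues against unlabelled controls, comparing the two times to judge the plateau. If all label poorly, check gas delivery and photosynthesis, then repeat.

Because step 2 is an assumption, the formula is a first estimate and not an established correction. Compare the profiles with and without SBP to find which conclusions need no correction at all. For the SBPase question, use total SBP wherever it labels like its neighbours, and otherwise report the active ratio next to the raw one.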